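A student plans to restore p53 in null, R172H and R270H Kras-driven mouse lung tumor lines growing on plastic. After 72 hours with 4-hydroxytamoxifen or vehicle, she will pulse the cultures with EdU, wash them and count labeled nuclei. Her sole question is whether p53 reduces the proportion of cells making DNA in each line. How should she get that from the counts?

A nucleus takes up EdU when it copies DNA during the pulse, so labeled nuclei divided by total nuclei estimates the replicating fraction. Dividing the treated fraction by the vehicle fraction gives p53's effect.

Trouble arises when such data are used to claim that p53 never kills, since apoptosis in these lines can appear in Matrigel yet go undetected on plastic. Labs differ on that, so a claim about death would need checking in both. Her question concerns only proliferation, and monolayers detect slowing in all three genotypes. She should proceed on plastic.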